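A gene reconstructed in broken pieces costs little with TransRate, a program that grades assemblies of RNA sequences mainly for correctness and economy. Its rival, RSEM-EVAL, prizes completeness and forgives duplicates. The two rank candidates almost oppositely, so picking the judge largely picks the winner.

Chemists meet something similar when they classify excited molecular rings by their calculated magnetic response. A borderline ring can be aromatic by one method and antiaromatic by another, for unsettled reasons, although the calculation's own diagnostics look healthy.

In both cases, a result seems firm because something that could move it was never varied.

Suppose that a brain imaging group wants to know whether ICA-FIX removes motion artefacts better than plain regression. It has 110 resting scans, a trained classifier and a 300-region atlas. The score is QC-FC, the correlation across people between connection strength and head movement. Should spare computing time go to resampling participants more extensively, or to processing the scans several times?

Resampling keeps one set of cleaned scans throughout, much as the assembler keeps one judge and the chemist one method. Yet FIX relies on independent component analysis (ICA), which splits each scan into patterns from a random starting guess. Error bars that omit this variation could make a lucky run look like a better method. Here the thing to vary is the start.

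With the related tool ICA-AROMA, the randomness survives averaging over a hundred or so people, and further cleaning with DiCER enlarges it enough to flip the score's sign. FIX probably varies too, though that is untested.

Take the second option. Repeat everything from the ICA onward about ten times with different seeds, score each repetition separately, and report the mean and range. If plain regression falls inside that range, say that the winner depends on the run.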